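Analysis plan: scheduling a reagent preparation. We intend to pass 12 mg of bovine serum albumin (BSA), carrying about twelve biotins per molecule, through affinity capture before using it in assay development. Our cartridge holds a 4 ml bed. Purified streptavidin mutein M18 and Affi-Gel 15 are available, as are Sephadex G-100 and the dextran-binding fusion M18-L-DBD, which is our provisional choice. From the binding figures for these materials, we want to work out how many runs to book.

The run count depends on capacity per millilitre, so the resin will be settled first. Capacity in mg/ml will be calculated as tetramer density in nmol/ml × BSA bound per tetramer × 66 kDa ÷ 1,000.

Saturated fusion resin gives 5 × 1.5 × 66 ÷ 1,000, or about 0.5 mg/ml. M18 amine-coupled at 1 mg per ml of Affi-Gel 15 gives 15 × 1 × 66 ÷ 1,000, or about 1 mg/ml, with the two middle-stage inputs, density and binding per tetramer, assuming complete coupling. Choosing the fusion for its better binding per tetramer would overlook that it supplies only a third as many tetramers. Adding more fusion cannot help once the Sephadex is saturated.

To stay below these ceilings, we will load 75% of capacity. The number of runs is total BSA ÷ (0.75 × capacity × bed volume), rounded up. The Affi-Gel cartridge takes 3 mg per load and needs four runs, whereas the fusion cartridge takes 1.5 mg and needs eight.

We will amine-couple 4 mg of M18 to 4 ml of Affi-Gel 15 and book four runs.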